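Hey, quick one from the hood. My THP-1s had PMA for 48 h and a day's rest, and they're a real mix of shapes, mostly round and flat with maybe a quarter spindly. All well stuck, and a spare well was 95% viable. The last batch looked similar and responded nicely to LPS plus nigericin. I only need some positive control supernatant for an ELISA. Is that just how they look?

Yes, that's how they look. PMA-treated THP-1s are normally a mix of round, flat and spindly cells, and yours are attached, viable and like a batch that worked, so go ahead.

- Use the same conditions as last time, or prime with 100 ng/mL LPS for 3 hours and add 10 µM nigericin for about an hour.
- Expect swelling and some lifting after nigericin, which is normal pyroptosis.
- Spin the supernatant at about 500 g for 5 minutes and freeze single-use aliquots at −80 °C.
- Try 1:5, 1:20 and 1:100 on the first ELISA, since neat supernatant often exceeds the top IL-1β standard.

Pool the wells before aliquoting and you'll have the same positive control for many plates.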